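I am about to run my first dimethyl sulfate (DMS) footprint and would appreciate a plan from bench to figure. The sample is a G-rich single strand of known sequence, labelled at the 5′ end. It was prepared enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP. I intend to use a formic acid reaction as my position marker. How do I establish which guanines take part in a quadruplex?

The aminoallyl-dUTP in your nucleotide mix changes how this gel must be read. The residue it supplies, X, occupies thymine's positions but gives piperidine cleavage bands after both formic acid and DMS. Your marker therefore shows A+G+X, and your footprint shows G+X.

With the standard reading, you would slip one purine toward the 3′ end for every X passed on the way up the marker, and one guanine in the footprint. A persistent X band next to a folded tract could also hide real protection.

On paper, list every A, G and X with its labelled product length, which is its position minus one.

At the bench, anneal matching aliquots in 50 mM LiCl, to discourage quadruplex formation, and in 50 mM KCl. Give both about 1% DMS at room temperature for two minutes, tuning the dose so that most molecules escape cutting. Stop the reactions, precipitate the DNA, and cleave with 1 M piperidine at 90 °C for 30 minutes. Make the marker from the same modified preparation, and run it with both samples, an untreated control and a piperidine-only control.

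On the image, fix your register at an easily recognised cluster, since very short pieces can be lost. A band prominent only in the marker is A. One that also appears in the lithium lane is G or X, according to the sequence. Check that the resolved marker bands tally with your list, with nothing at C or ordinary T. Keep X on that list even if the piperidine-only control is clean.

For the figure, remove background, normalise to whole-lane signal, and plot 1 − (KCl intensity / LiCl intensity) at guanines. Indicate X separately, because it says nothing about guanine N7 exposure.

The evidence for this behaviour is slight and qualitative, so let your own gel show how dark X bands are. To settle ambiguities, repeat with a dTTP-made strand, which should lack them, allowing for differences in migration.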